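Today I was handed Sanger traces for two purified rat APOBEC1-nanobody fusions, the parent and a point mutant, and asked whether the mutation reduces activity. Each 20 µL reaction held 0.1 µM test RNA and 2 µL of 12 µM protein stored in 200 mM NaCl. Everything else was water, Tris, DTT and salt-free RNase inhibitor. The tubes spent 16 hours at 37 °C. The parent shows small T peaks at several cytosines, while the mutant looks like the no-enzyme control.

Before I blame a protein for a blank trace, I need to know whether the reaction allowed it to work. Purified APOBEC1 fusions can look dead at 75 mM NaCl or at 25 °C, which is why cold PBS serves to pause them during antibody targeting. Storage buffer alone can bring in that much salt.

Here the only NaCl comes from the protein, giving 200 × 2/20 = 20 mM. The tubes were at 37 °C overnight, and the parent worked under the same conditions. That problem is absent, so I can read the traces in the ordinary way.

1. I will align the sense-strand traces to the reference and discard the poor-quality ends.
2. I will measure C and T peak heights at each cytosine, paying most attention to unpaired ones after A or U.
3. I will calculate T/(C+T) for the parent, the mutant and the no-enzyme control, using the control to judge noise at each position.
4. I will select sites where the parent clearly exceeds that noise. About a quarter conversion is normal, so small peaks are no cause for concern.
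5. I will compare the mutant at those same sites, treating anything below roughly 5–10% as undetected rather than zero.
6. I will confirm on a gel that both stocks contain similar amounts of intact protein, then repeat with an independent preparation.

If the difference holds, I will report that the mutation reduces editing to below Sanger detection under these conditions. Deep sequencing would be needed to look for residual activity.

The salt limits I have in mind come from a single construct, and other groups have had mixed results, so I would check them with a salt series before moving to another buffer. For today's question, the existing reactions are suitable and the straightforward comparison stands.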